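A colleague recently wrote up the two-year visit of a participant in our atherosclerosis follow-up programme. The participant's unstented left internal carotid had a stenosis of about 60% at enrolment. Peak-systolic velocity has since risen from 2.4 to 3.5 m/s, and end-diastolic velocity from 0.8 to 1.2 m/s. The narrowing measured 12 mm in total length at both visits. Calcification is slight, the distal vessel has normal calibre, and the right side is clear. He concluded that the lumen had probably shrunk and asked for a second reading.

His interpretation is sound. A reviewer should hesitate over a velocity comparison when the lesions differ in length and reach about 7 mm or more. The longer one then tends to have the faster jet for a given area, so a plaque that had spread along the wall might be mistaken for one that had closed inward. Such a comparison calls for relating velocity to length divided by area.

Here the narrowing was 12 mm on both occasions. Elongation cannot account for the increase, and the standard review of serial scans applies.

1. Compare the acquisition settings. Both examinations should use similar Doppler angles of no more than 60 degrees, since angle errors can imitate change.
2. Confirm that the sonographer searched through the stenosis for the highest velocity each time. Missing the jet at enrolment would inflate the apparent rise.
3. Compare blood pressure, rhythm and common carotid velocity between visits, to exclude a general change in flow.
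4. Read the systolic and diastolic values together. Both have risen by roughly half, which supports a real change. Make sure that this exceeds the laboratory's usual variation between repeat scans.
5. Grade both visits with the laboratory's normal criteria, including the internal to common carotid velocity ratio, and inspect the colour images for agreement.
6. Record probable progression and pass the finding promptly to the treating clinician, who will weigh it alongside symptoms and other imaging.

Experience with the influence of length is mixed, so it is worth checking local velocity readings against reference imaging whenever that becomes available. This need not delay his report. If the routine checks are satisfactory, it can be signed as written.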